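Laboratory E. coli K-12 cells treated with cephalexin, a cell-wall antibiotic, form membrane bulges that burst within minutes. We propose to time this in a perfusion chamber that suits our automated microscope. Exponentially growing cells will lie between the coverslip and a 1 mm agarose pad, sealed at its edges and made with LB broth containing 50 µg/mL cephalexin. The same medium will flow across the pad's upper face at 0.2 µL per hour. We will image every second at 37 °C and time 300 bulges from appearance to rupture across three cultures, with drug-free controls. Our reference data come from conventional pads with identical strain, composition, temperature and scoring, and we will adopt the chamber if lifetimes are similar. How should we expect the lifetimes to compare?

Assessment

A bulge is membrane pushed through a gap in the cell wall, so drag from moving liquid could plausibly shorten its life. These cells, however, sit beneath a millimetre of agarose with sealed edges. Agarose pores are on the order of a hundred nanometres across, and shear from the upper face dies away over a similarly tiny distance. Even if the entire 0.2 µL per hour passed through a square millimetre of gel, its speed would be only about 0.06 µm per second. Viscosity times speed divided by a one-micrometre bulge gives a stress near 0.00004 pascals. Allowing a hundredfold increase for confinement still leaves that negligible beside osmotic pressures of tens of kilopascals or more.

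Could drug delivery differ? A small molecule takes roughly half an hour to diffuse a millimetre, which would matter if cephalexin arrived only from above. But the pad already contains 50 µg/mL, as the reference pads do, so exposure begins on contact in both arrangements.

Osmotic conditions deserve a look because they drive bulge swelling. The flowing medium matches the liquid in the pad, so it imposes no osmotic step. A pad even five millimetres square holds 25 µL, making the hourly exchange less than 1% of its volume. That is too little to appreciably wash out stabilizing magnesium or refresh nutrients and oxygen. The cells should experience essentially a stationary pad, with the same confinement against glass.

As for measurement, one-second frames resolve lifetimes of minutes to within a percent or two, and scoring is identical. Bulges from one culture are not fully independent, so 300 events give less precision than that number suggests, but three cultures provide a reasonable check for a practically important shift.

I expect lifetimes similar to those on conventional pads, within ordinary variation between cultures, and I am quite sure the flow will not materially hasten rupture. The comparison can go ahead as proposed.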